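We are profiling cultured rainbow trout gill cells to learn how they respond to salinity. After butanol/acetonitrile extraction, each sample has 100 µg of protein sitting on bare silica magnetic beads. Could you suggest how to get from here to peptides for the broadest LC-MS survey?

The customary overnight, room-temperature trypsin digest can forfeit about a fifth of identifications from bead-bound aggregates. Its few missed cleavages conceal this, because only released peptides are scored.

Instead, add 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide, then 10 µg of heat-stable rapid trypsin. Shake at 1,000 rpm for 40 minutes at 60 °C. Acidify and desalt the supernatant.

The benefit is unconfirmed in trout cells, so try four equal-input replicates per method, judging identifications, coverage and reproducibility first.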